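Genotyping founder mice is meant to ensure that a colony has only the intended defect. But mice bought to model slow retinal degeneration can harbour a second mutation, rd10, which the customary test misses. Pups inheriting two copies lose their photoreceptors rapidly, and the mutation under study takes the blame.

Biochemists meet something similar when measuring how much phosphate an enzyme attaches to a protein. A protein manufactured in E. coli may bear phosphate already, probably put there by the bacterium, and the gel counts old and new alike. In each case, trusted starting material delivers part of the result in advance.

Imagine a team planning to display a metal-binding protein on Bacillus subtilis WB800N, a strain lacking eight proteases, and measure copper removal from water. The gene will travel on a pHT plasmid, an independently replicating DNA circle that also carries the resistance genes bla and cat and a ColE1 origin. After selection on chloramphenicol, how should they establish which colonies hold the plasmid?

They too depend on a stock whose label is an incomplete inventory. Like the mice, it has an unlisted inheritance, and like the protein, it already bears what a routine test detects. Success would be overcounted, and poor copper capture might be blamed on a perfectly good protein.

The inheritance is an old pBR322-derived plasmid in the chromosome, containing bla, ColE1, part of tetA and an interrupted cat. PCR for that backbone needs no new plasmid to give a band. Measuring a baseline is not enough here, because the incoming vector can also recombine with the old one, making cells resistant without any free circle. The team should use a remnant-free strain such as KO7 (with its cell-wall protease gene wprA also deleted), or extract plasmid from lysozyme-treated candidates and run it, whole and cut, beside the original. A colony passes only if it shows free plasmid and all the expected fragments, while untransformed cells show neither.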